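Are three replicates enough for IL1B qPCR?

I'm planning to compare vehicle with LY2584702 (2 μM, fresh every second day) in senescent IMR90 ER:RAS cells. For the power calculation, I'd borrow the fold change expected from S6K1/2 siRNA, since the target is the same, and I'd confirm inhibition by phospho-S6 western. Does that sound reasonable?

Best answer: Borrowing that fold change will leave you underpowered. Here LY2584702 only nudges IL1B down, even with phospho-S6 suppressed, whereas knockdown lowers it further.

Pilot vehicle, drug, scrambled siRNA and S6K1/2 siRNA together, reading IL1B and phospho-S6 the same day. Check that the drug suppresses phospho-S6 and knockdown lowers IL1B. Then estimate biological replicates per group as 16 × (SD/difference)², using the between-replicate ΔCt standard deviation and the drug-versus-vehicle ΔCt difference. That gives roughly 80% power at two-sided 5% significance. Run that many, or switch to double knockdown if you need a bigger reduction.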